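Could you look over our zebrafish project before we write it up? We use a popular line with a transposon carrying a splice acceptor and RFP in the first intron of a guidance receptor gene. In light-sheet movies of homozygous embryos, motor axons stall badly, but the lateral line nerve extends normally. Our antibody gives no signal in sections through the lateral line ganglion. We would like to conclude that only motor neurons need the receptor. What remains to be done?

First, test the lateral line in fish that cannot make the receptor. Your insertion leaves the coding exons intact, so splicing around it may supply enough protein for one class of neuron while another fails badly.

1. Make a heritable CRISPR deletion, preferably removing the whole coding region, and confirm it by sequencing.
2. Outcross carriers for several generations, then intercross them. Expect one quarter of the embryos to be homozygous.
3. Confirm protein loss by western blot with a validated antibody at the stage you image, since maternal product can persist.
4. Image deletion and insertion homozygotes beside wild types at matched stage and background. Score both nerves, and keep heterozygotes separate.
5. Assay the insertion line for correctly spliced transcript and full-length protein.
6. Recheck expression across development with single-cell sequencing or an endogenous tag. Image whole neurons, because ganglion sections can miss protein in growing axons.

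Some insertions are true nulls, and this comparison will test yours. Until then, write that no lateral line defect was detected with this allele.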